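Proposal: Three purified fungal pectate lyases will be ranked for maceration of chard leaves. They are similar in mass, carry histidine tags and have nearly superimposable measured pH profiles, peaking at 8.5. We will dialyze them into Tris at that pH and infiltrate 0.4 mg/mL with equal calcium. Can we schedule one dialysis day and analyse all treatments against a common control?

Review: I paused over different candidates receiving identical conditions, because that arrangement underrates any whose best conditions lie elsewhere. Among pectate lyases, it can make a powerful macerator seem nearly inactive in leaves.

For that to happen, the enzymes must respond differently to pH. These have matching measured curves, and the buffer sits at their common peak, so one buffer is adequate.

The schedule and analysis can stand. Dialyze all three on the same day, in separate cassettes, and use the final dialysate as the common control. Infiltrate all four treatments into each leaf, score at five hours and daily for a week, and rank the within-leaf differences.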